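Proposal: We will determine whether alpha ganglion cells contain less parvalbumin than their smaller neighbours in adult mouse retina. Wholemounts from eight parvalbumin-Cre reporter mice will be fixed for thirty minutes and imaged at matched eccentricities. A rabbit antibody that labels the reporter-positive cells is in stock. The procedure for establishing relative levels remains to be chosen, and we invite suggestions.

Review: This aim asks how much protein different cell types contain, whereas the reagent is validated only for which cells contain it. An antibody can pass that test and still respond unevenly between types, so that a difference in detection is read as biology.

Alpha cells are particularly exposed, because large ganglion cells can stain faintly with a rabbit parvalbumin antibody and intensely with a chicken one, although both match the reporter. Epitope masking is possible but unproven, and either could be the misleading one. Your hypothesis might thus be confirmed or rejected by your choice of antibody. Reporter brightness cannot decide, since a separate promoter drives it.

Please make confirmation with an independent antibody part of the method. Co-stain with one from a second host, preferably recognising another epitope. Titrate both, stain with each alone to detect competition, and exchange fluorophores. Outline somata with RBPMS and run the comparison separately for each antibody, with mice as replicates. Claim lower expression only if both show it and differ little relative to the effect. Should they conflict, seek mass spectrometry of sorted cells.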